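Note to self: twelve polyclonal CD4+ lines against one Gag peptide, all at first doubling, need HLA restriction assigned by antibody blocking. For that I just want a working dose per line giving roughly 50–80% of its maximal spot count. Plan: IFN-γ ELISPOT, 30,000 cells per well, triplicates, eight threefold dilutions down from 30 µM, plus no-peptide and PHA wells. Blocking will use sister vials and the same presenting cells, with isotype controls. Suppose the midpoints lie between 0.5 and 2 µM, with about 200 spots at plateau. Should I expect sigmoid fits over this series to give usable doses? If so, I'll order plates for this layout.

Eight threefold steps give 30, 10, 3.3, 1.1, 0.37, 0.12, 0.04 and 0.014 µM. Midpoints between 0.5 and 2 µM therefore have at least three concentrations on either side. With a Hill slope near one, the top dose reaches 94–98% of maximum and the bottom dose gives under 3%. The 50–80% window runs from the midpoint to four times the midpoint, which is wider than one dilution step, so a tested dose should fall inside it for every line.

Each line, however, is a mixture of clones with different sensitivities, and their summed response may be shallow or have a shoulder. That would matter if the midpoint were being interpreted as the avidity of one receptor. Here the curve only has to locate a dose within a broad window. Even with a slope of 0.7 and a midpoint of 2 µM, the top dose reaches about 87% of maximum. Aiming at two thirds of that observed response would still give 58% of the true plateau.

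Clones within a line could also use different HLA molecules. This might produce partial blocking by more than one antibody, but it would be a property of the line for the blocking experiment to reveal, and a different dilution series would not remove it.

The dose must also carry over between experiments. Sensitivity can drift with expansion and depends on the presenting cells, but sister vials preserve the culture stage and the presenting cells are the same. Differences among lines are covered by fitting each separately.

Finally, a plateau of 200 spots puts the working range at 100–160, which is readily countable. Counting noise on a triplicate mean near 130 is about seven spots. Pipetting will add to that, but the window is sixty spots wide, and the fit also draws on neighbouring doses.

Under the stated assumptions, the fits should give usable doses. Order the plates for this layout and take each line's dose at about 65% of its fitted maximum.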